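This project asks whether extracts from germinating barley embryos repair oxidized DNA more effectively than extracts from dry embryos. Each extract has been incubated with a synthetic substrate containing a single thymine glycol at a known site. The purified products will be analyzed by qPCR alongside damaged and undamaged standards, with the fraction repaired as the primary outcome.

The test primer will cover the lesion and end one nucleotide beyond it, placing its penultimate A opposite thymine glycol. Reactions will use non-proofreading Taq, because proofreading shrinks discrimination to about one cycle. We expect this overlap to delay damaged templates by around five to six cycles. Conventional primers ending earlier allow more unrepaired DNA to amplify, obscuring modest repair. Because evidence across sequences is thin, we will first screen endings from −1 through +2, counting the lesion as 0, and adopt the largest gap between standards that preserves efficient undamaged amplification.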